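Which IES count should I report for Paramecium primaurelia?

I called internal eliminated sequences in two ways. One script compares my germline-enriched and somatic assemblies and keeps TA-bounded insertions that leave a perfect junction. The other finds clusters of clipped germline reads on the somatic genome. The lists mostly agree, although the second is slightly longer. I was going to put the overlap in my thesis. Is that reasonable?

Look at the extra sites first, because some may hold two IESs apiece. Your first script assumes that every gap is a single element. If two sit almost back to back, the retained spacer is too short to anchor an alignment, and you get one gap. The cell keeps a TA, the spacer and another TA, whereas your simulated excision leaves just one TA. The script sees a mismatch and throws the candidate away, while the reads still clip there.

Have it print its rejects, and match them to the extra sites. Use local assembly where nothing matches. For each reject or recovered segment, check whether the somatic junction has two TAs separated by one or a few bases, and search for that motif within the germline sequence.

Count two IESs when splitting there gives two TA-bounded pieces of roughly 26 bp or more whose removal yields precisely the somatic sequence. With one TA counted per piece, their lengths must add up to the net insertion.

Short motifs turn up easily in AT-rich DNA, so inspect reads covering the spacer and both outer junctions, and sequence some amplicons from a separate extraction. Your overall undercount is probably a few percent, but how much of it comes from pairs is unknown until you check.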